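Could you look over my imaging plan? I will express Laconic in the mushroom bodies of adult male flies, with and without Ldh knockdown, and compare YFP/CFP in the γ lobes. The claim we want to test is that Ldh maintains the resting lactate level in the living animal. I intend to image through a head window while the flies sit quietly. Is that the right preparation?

Yes. People take on live imaging needlessly when they only want a relative genotype difference, which Laconic still shows in briefly cold-fixed mushroom bodies. Your claim concerns resting lactate in the living animal, and that requires living flies. A difference in fixed brains could reflect either a resting pool or lactate made during dissection and early fixation, so it would not answer your question. Go ahead with the head window, record γ lobe YFP/CFP in quiet flies of both genotypes, and read a higher ratio as less lactate.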